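Someone recording sodium channels might reasonably assume that delayed current after a voltage pulse is all resurgent current, a brief flow caused by accessory proteins. In Nav1.9, however, a slower current appears without those proteins, probably as channels recover and reopen. Recordings made without them show what must be excluded.

Someone fermenting digested food with stool bacteria might attribute all the extra acid to the microbes. Some can arrive with the food, so every culture needs its own starting measurement. Each field needs a control that keeps the unwanted contribution while omitting the wanted one.

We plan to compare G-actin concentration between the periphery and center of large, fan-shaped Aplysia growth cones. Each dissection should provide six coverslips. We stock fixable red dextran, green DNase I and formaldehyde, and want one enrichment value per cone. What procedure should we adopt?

A stain with several binding partners is another mixed total, and will overreport whichever partner it is named for. Our equivalents of the slow current and the imported acid are filament pointed ends and mitochondria, both labeled by DNase I. Just as each food needs a baseline, so does each region. Limited observations put the residual highest in the organelle-rich center, despite the periphery's many filaments, so the plain ratio probably underestimates peripheral enrichment. Cells offer no monomer-free starting time, so we wash the monomer out.

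1. Assign about twelve cones to each of two sister groups, and repeat across cultures.
2. Fix one group, loaded with dextran, then permeabilize it.
3. Extract the other alive for 3–5 minutes in stabilizing buffer at about 1000 mOsm, with 1% Triton X-100 and 10 µM each of phalloidin and taxol. Wash once and fix.
4. Stain both with 5 µg/mL DNase I, image identically and subtract background.
5. In fixed-first cones, divide peripheral by central DNase I/dextran.
6. Report this with each region's residual fraction: mean extracted DNase I divided by mean fixed-first DNase I.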